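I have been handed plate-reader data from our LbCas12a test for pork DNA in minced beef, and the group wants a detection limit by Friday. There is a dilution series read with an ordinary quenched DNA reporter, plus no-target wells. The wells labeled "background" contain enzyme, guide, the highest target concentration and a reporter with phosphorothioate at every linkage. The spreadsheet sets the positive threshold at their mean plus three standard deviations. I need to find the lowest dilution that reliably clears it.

Those background wells contain activated enzyme. LbCas12a still cuts fully phosphorothioate reporters, as it does fully 2′-O-methyl ones, so the threshold probably includes real signal and would make our detection limit look worse. I'll recalculate it from the no-target DNA reporter wells.

For an uncut control, I'll order locked nucleic acid (LNA) at every position, since partial LNA only slows or redirects cutting. Findings vary between labs, so I'll compare both control reporters with and without target, and look for fragments on a denaturing gel, before trusting either.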